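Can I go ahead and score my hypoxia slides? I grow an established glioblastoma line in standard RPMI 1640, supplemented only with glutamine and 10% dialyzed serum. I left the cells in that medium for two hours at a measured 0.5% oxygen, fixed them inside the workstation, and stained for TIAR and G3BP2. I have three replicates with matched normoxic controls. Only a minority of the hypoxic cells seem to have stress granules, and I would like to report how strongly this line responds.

Yes, score them as they are. A weak response in growth medium deserves suspicion when that medium supplies sodium pyruvate, which can suppress hypoxic granules. That concern applies to Neurobasal, DMEM/F12 and many versions of DMEM. Standard RPMI 1640 has no pyruvate, however, and you have added none. Dialysis also depletes the small amount carried in serum. There is therefore no reason to repeat the experiment with a medium change. Fixing inside the workstation also means that reoxygenation had no chance to dissolve the granules.

Choose about ten fields without looking at the granule channels, covering at least 100 cells per condition in each replicate. Accept a focus only if it lies in the cytoplasm and carries both markers, and apply the same thresholds to your normoxic slides. Divide positive cells by total cells and multiply by 100, then calculate the mean number of granules per positive cell.

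Report both values with the medium, oxygen level and duration. If only a minority are positive, that is your line's response under these conditions.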